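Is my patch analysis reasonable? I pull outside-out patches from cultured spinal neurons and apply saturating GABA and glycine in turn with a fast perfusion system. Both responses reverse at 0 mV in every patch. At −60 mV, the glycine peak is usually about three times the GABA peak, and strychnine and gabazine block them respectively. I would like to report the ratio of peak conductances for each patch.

Dividing the peak currents is the usual first choice, and it works here. It fails when driving forces differ: in whole cells, GABA-A and glycine IPSCs can reverse 10–15 mV apart and up to roughly 30 mV below calculated ECl, requiring slopes from separate current-voltage curves. Evidence for that varies, so reversals are worth checking in any new preparation.

Yours already coincide at 0 mV. Subtract the baselines, divide each peak by −60 mV, and report g_gly/g_GABA per patch with the holding potential. Three times the current means three times the conductance.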